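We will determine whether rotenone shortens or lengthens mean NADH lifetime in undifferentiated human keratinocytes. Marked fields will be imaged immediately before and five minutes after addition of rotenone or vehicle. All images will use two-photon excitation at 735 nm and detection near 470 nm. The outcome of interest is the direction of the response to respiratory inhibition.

**Rationale.** Keratinocyte lifetimes lengthen as excitation moves toward 810 nm, an effect tentatively attributed to keratin. This complicates comparisons across wavelengths and calls for care across cell types or prolonged treatments. Our design follows the same cells for five minutes at one short wavelength. Keratin abundance barely changes in that interval, so the direction of the response can be read as metabolic, and no excitation series is required.

**Processing.** We will fit each cell's decay with two exponentials, accounting for the instrument response. Mean lifetime will be the sum of each component's lifetime multiplied by its fractional amplitude. Laser power, segmentation rules and photon thresholds will be identical at both time points. Cells that move out of focus will be excluded.

**Comparison.** We will subtract each cell's baseline from its five-minute value and average those changes within each dish. Dishes will be the replicates. We will estimate the difference between rotenone and vehicle with a 95% confidence interval, thereby accounting for liquid addition and repeated illumination.

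**Decision.** If the interval excludes zero, we will report the shortening or lengthening as a metabolic response to rotenone.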